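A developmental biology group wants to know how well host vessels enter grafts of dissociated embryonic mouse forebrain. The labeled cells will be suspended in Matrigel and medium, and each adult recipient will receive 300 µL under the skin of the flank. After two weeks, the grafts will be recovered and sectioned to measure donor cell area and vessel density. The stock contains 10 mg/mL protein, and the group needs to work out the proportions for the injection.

The recipe follows from what must happen for a graft to be measurable.

A section shows only the cells that stayed together, survived and were recovered. Something must therefore hold the suspension in place, and that support can come from the gel or from its surroundings.

In a cortical cavity of a microliter or two, densely packed with fetal cells, the walls and cells may do much of this work. There, 1 part Matrigel to 4 parts medium can suffice, while richer mixes can fill inconsistently and leave gaps. That behavior varies among laboratories and needs a local pilot.

This injection, however, puts 300 µL beneath loose, moving skin. No small cavity confines it, so the matrix must hold its own shape. The ordinary firm-gel requirement of at least 3-4 mg/mL governs the calculation.

1. Protein is conserved on mixing, so final concentration equals stock concentration multiplied by the Matrigel fraction.
2. Taking 4 mg/mL as the floor, the fraction must be at least 4 ÷ 10 = 0.4. The customary equal-volume mix gives 5 mg/mL and satisfies this.
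3. Each dose therefore needs 150 µL of Matrigel and 150 µL of suspension at twice the final cell density. Prepare extra for syringe dead space.
4. Because warming starts gelation, mix on ice and load a chilled syringe.
5. Inject slowly into the anesthetized mouse, pause before withdrawing the needle, and leave the site undisturbed while the plug sets.
6. Recover the plugs at two weeks and measure donor area and vessels. Use one lot and concentration throughout, because the matrix itself affects vessel entry.

The group should confirm in its first few animals that the plugs come out as discrete pieces, and otherwise proceed with the standard 1:1 mixture.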